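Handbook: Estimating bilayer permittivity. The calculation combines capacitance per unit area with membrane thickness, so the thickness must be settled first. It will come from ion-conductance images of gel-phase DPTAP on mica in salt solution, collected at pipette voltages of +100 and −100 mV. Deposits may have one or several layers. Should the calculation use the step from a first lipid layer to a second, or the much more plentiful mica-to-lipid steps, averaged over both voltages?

1. Use the step between lipid layers. Their surfaces match, so the charge-dependent offset cancels. For DPTAP, this step is independent of bias and agrees with atomic force microscopy (AFM).
2. Exclude the averaged mica-to-lipid height. Lipid and mica differ in charge, and opposite voltages do not cancel the resulting error. Expect about 9 nm for a 5 nm bilayer, nearly doubling the calculated permittivity.
3. If no stacks form, use AFM in the same buffer at about 100 pN to limit deformation, and check against the expected molecular height.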